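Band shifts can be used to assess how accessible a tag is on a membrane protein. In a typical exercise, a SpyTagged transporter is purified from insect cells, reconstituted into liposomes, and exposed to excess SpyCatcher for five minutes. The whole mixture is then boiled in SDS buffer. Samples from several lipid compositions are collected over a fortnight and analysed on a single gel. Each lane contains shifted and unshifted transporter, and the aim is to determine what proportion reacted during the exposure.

A shifted band records all conjugate formed before electrophoresis separates the partners. This may include coupling during storage after boiling, possibly by refolded SpyCatcher, so older samples can overstate accessibility. Heat each sample at 95 °C for five minutes and run it immediately, beside an equally loaded unreacted reference. Because evidence on the effect is limited, test any proposed storage by comparing stored and freshly run aliquots of one incomplete reaction. Unless they agree within replicate variation, treat stored values as upper bounds and repeat the exposure.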